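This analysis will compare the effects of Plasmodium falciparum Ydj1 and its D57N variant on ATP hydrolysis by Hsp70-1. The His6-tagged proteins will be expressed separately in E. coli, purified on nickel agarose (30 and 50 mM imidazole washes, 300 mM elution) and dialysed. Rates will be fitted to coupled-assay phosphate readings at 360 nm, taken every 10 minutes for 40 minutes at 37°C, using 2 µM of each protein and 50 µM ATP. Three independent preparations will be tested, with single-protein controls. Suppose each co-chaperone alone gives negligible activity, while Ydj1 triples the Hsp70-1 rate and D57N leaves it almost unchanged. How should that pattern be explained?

The pattern will be read as Ydj1 stimulating Hsp70-1 through its J-domain, with Asp57 required for that stimulation. This aspartate belongs to the conserved HPD motif, which couples Hsp70 binding to ATP hydrolysis.

Co-purifying E. coli DnaK is an unlikely explanation. If it came with Ydj1 in meaningful amounts, Ydj1 alone would show activity. If it came with Hsp70-1, it should be only a trace after the imidazole washes. At roughly 1% of the protein, it would need to turn over about 200 times faster than basal Hsp70-1 to triple the total rate, which is implausible without its nucleotide exchange factor. The threefold stimulation will therefore be assigned to Hsp70-1.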